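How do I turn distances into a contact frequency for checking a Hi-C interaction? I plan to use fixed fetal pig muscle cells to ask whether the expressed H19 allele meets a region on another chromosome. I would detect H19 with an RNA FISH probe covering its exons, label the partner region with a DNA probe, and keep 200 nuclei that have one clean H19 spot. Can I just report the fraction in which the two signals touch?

That fraction would describe contacts made by the RNA. In these cells, about three quarters of single H19 spots lie away from both H19 loci, sometimes by more than 2 µm, so you could miss real gene contacts and count false ones. The likeliest explanation is that the transcript gathers somewhere else after it is made.

Before scoring, run RNA FISH followed by DNA FISH for the H19 locus in 50–100 nuclei. Include IGF2, which stays at its gene in this tissue, as a reference, and pretreat a control slide with 200 µg/ml RNase for 1 h at 37 °C. Measure the 3D distance from each RNA spot's centre to the nearest allele's centre, with 1 µm as a workable cutoff. A usable tag is RNase-sensitive and adjoins an allele about as often as the reference does.

Don't assign distant spots to the nearest allele, which need not have made them. An intron-only probe might serve instead, if it passes the same test. Once you have a validated tag, use it to pick the active allele and calculate your contact frequency from DNA-to-DNA distances.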